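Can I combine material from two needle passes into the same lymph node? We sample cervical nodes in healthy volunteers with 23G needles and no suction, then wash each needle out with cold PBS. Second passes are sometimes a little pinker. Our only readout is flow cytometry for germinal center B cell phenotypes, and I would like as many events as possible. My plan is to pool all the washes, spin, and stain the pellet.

Yes, pool them. Keeping washes apart matters when you measure soluble proteins, because a few microliters of node fluid are already heavily diluted and weaker washes dilute them further. For that purpose, the second pass's first wash is the provisional choice, checked against equally diluted blood.

You are measuring only cells, which the centrifuge concentrates again whatever the wash volume. Combine everything from the node, spin at 400 g for five minutes, lyse red cells if needed, and stain as usual with a viability dye.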